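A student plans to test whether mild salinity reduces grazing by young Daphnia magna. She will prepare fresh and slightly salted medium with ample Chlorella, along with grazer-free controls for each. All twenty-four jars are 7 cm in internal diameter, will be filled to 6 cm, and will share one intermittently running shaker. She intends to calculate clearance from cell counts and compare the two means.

**1. When can a container distort a comparison of grazing rates?**

It can do so when the groups sit in water of different depths or widths. Young Daphnia magna swim more slowly and clear less algae in tall, narrow vessels than in shallow, wide ones of equal volume, even when oxygen and grazer-free counts match.

**2. Could that produce a false salinity effect here?**

It could not. Both treatments have the same diameter, fill and shaking. These jars may give lower rates than broad dishes would, but the fresh and salted groups share that geometry. There is no difference in shape to mistake for an effect of salt.

**3. How should she analyse the counts?**

She should proceed as intended, with no shape correction or extra vessel test. For each grazed jar, clearance is V ln(C/G)/(Nt), where V is volume, C is the final control density for that medium, G is the final grazed density, N is animal number and t is time. She should report the difference between means and its confidence interval as the salinity effect in this setup.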